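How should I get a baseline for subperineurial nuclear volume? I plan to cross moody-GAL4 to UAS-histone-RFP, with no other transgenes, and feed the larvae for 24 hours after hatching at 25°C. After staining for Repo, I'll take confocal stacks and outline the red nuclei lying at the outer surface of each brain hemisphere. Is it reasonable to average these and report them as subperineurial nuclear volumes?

Yes, that is a sound way to do it.

This driver needs care when it expresses something that changes cells, such as an RNAi, and the resulting phenotype is assigned to one subtype. In fed, day-old hemispheres it labels almost half of neuropil glia in addition to most subperineurial glia, so an effector would probably act in both. You are expressing only a marker and outlining only surface nuclei. Neuropil glia sit deeper, at the neuropil border, and never enter your average. The driver labels no other glia in these hemispheres, so your red, Repo-positive surface nuclei are subperineurial.

The ordinary workflow will serve:

1. Collect newly hatched larvae over a short window, and keep food and crowding consistent so that the animals are at a comparable stage.

2. Fix and stain all the brains in the same way. Mount them with a spacer so that the coverslip does not squash the tissue.

3. Acquire stacks with closely spaced optical sections, since these nuclei are flattened. Avoid saturating the red channel, which makes boundaries harder to place.

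4. Select the surface nuclei that carry both RFP and Repo, as you intended. Leave out any that are cut off by the edge of the stack.

5. Segment them in three dimensions using one thresholding rule throughout, and inspect the outlines for merged or split objects.

6. Multiply each nucleus's voxel count by the calibrated voxel volume.

7. Average the nuclei within each larva, and then calculate the mean and spread across larvae. Nuclei from one animal are not independent replicates.

In the methods, give the age, diet, temperature and selection rule. Go ahead with the cross you have planned, and report the result as the nuclear volume of labeled subperineurial glia.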